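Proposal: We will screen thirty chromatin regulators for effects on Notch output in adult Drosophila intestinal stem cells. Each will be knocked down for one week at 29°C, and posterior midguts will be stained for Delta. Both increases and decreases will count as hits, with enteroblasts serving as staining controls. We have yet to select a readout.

Review: Your control cells respond much more strongly than your target cells, so an assay could pass inspection while missing the target altogether. Protein tagging with UltraID has this trap: a biotin pulse ample for cell lines can leave primary T cells blank.

Here, the standard Su(H)GBE-lacZ would light up enteroblasts but leave stem cells at background, and you would lose every hit that lowers their activity.

Build the screen on E(spl)mβ-lacZ, which detects the low stem cell baseline as well as the strong enteroblast signal. Before screening, show that Delta-positive stem cells exceed reporter-free background and that Notch RNAi erases the difference. Carry both controls in every batch, at the same temperature.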